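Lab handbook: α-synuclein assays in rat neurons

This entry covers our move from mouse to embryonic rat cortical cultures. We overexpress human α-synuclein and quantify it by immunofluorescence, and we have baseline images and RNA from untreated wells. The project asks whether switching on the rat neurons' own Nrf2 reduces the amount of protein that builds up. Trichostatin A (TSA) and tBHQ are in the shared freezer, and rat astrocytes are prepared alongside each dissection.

1. Choose your activator by how little it stresses neurons at a given level of Nrf2 activation. Do not default to tBHQ. In mouse neurons, even once TSA has lifted repression of the Nrf2 gene, it can induce target genes without lowering α-synuclein. Its own oxidative stress may cancel the benefit, although this is unproven.

2. Treat astrocytes and astrocyte-free neurons separately for 8 hours with tBHQ (1, 10 and 50 µM), CDDO-TFEA (5, 50 and 250 nM) or vehicle. The ranges let you find equally active doses.

3. Measure Srxn1 by qPCR in the astrocytes, because repressed neurons cannot report Nrf2 activation. In the neurons, measure the stress gene Jun, and score survival in sister wells at 24–48 hours.

4. Pair doses with equal Srxn1 induction, and keep an effective one that neither raises Jun nor kills neurons. Expect 250 nM CDDO-TFEA to match 50 µM tBHQ without those harms. It is still an electrophile, and this guidance comes from short treatments of mouse cultures, so let your rat titration decide.

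5. Give 1 µM TSA for 8 hours, then the activator for 24 hours. Check that TSA raises Nrf2 mRNA and the pair induces Hmox1 and Nqo1, which shows that both drugs acted.

6. Quantify α-synuclein, including single-drug wells and Nrf2-knockout neurons given both drugs. A fall in those controls would undermine the proposed mechanism.

7. Repeat with preformed fibrils to test aggregates. Look for less phospho-Ser129 and Triton-insoluble protein, with monomer and synaptic pools preserved. These readouts describe burden and do not give a degradation rate.

8. If Jun rises and α-synuclein stays level, replace the activator before judging Nrf2. To avoid both drugs, direct dCas9-VP64 and MS2-p65 to the rat Nrf2 promoter with three MS2-tagged guides, allow about four days, and retain the knockout control.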